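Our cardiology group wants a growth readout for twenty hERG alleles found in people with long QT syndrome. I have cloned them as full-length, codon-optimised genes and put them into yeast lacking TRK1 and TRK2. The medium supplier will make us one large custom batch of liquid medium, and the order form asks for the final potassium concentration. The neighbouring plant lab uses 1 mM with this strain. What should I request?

Order it without potassium, and plan to add about 7.5 mM KCl. Your neighbours' 1 mM suits efficient uptake proteins, but hERG generally needs 5–10 mM to rescue, so working and inactive alleles would both stay flat. Because published experience is mixed, confirm the value in the new batch. Grow unmutated hERG and empty vector across 0–100 mM, including 5, 7.5, 10 and 15 mM. Choose the largest repeatable difference in growth rate at which empty vector remains nearly flat, which should lie just beneath its growth threshold.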